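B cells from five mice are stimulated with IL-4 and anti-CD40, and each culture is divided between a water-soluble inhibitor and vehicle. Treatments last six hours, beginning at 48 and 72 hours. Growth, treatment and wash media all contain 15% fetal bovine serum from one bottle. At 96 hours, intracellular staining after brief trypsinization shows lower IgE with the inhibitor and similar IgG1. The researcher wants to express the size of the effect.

Each IgE percentage reflects the mouse's baseline, the handling and the treatment. Handling lowers IgE while sparing IgG1 when pulses remove serum and its glucocorticoids, and such pulses call for about 100 ng/mL corticosterone or dexamethasone. Here every medium contains the same serum, so nothing needs replacing.

The vehicle percentage, V, is thus a valid baseline. If the inhibitor removes a fraction f, the treated percentage is D = V(1 − f), giving f = 1 − D/V. Calculate this for each mouse and report the mean with its confidence interval.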